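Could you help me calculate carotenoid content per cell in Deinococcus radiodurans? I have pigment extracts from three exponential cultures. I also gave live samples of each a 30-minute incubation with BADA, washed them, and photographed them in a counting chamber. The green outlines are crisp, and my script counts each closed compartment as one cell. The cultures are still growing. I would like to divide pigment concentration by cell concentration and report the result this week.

First, recount fresh samples with 15 µM Nile Red added for the last 15 minutes of labeling, and take matching extracts. Your BADA pulse marks the outer wall but leaves even growing septa essentially dark. Two sisters can therefore share one green outline, which inflates pigment per cell.

Nile Red reveals those partitions. Count compartments separated by complete red septa, convert to cells per milliliter, and then divide. Evidence for this staining pattern is limited, so view the channels separately and check whether red partitions cross the objects your script counted once.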